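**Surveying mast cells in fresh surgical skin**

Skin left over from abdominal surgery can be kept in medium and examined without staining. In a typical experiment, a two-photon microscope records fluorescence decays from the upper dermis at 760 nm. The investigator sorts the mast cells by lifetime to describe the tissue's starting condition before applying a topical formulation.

Such tallies are built from cells bright enough to detect. In living dermis, short-lifetime cells are approximately 2.5 to 2.7 times brighter than long-lifetime cells, although unsensitized cultures show the opposite order. Culture-based settings therefore risk overlooking the long-lifetime population.

Excised skin may have a different ratio, so first measure both populations at matching depths. Choose a threshold that includes the fainter one. At constant, nondamaging power, multiply pilot exposure by the target photon count divided by that population's binned count. If longer, lower-threshold scans raise its share, the survey was incomplete.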